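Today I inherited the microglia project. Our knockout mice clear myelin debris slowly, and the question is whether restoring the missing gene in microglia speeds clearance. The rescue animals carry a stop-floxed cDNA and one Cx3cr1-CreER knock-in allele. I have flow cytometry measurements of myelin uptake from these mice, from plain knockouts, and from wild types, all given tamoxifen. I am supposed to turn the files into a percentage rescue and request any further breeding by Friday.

Most people would begin by subtracting the plain knockout mean from the rescue mean. But those mice differ in two ways, since this CreER allele replaces a copy of Cx3cr1, a receptor gene that microglia use. Carriers look healthy, yet that tells me little about cells already missing another gene. If the allele lowers uptake, real rescue could leave the two means equal. If it raises uptake, I could credit an ineffective cDNA.

My breeding request must therefore include knockouts with one CreER allele and no cDNA (D). I will run them beside rescue littermates (R) and wild types (W), with identical tamoxifen dosing and cytometer settings. The effect I want is R − D with its confidence interval, and percentage rescue is 100 × (R − D)/(W − D). A partial figure could include repair of whatever CreER added.

I don't know that the allele matters here. Comparing D with plain knockouts will tell me, and knockouts with only the cDNA will reveal leak. On Friday I can say whether uptake reached normal, but the percentage has to wait.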